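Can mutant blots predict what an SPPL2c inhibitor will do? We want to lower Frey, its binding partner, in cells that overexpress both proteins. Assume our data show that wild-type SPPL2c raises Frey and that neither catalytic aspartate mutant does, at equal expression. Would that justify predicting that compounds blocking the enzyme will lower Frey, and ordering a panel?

That prediction would wrongly treat the mutants as enzymes that have lost nothing but activity. Both also bind Frey more weakly. SPPL2c with an altered PAL motif retains its aspartates, fails to cleave a known substrate, and still raises coexpressed Frey. You needn't settle whether the aspartates shelter Frey directly or support the protein's shape to see that stopping cleavage is insufficient.

Confirm this in your cells with replicate transfections of empty vector, wild type, an aspartate mutant and a PAL mutant. Keep protease levels comparable, and probe for both Frey and a known substrate. High Frey alongside uncut substrate in the PAL lane removes the basis for your prediction. If both mutants unexpectedly lose the effect, check their binding by co-immunoprecipitation before blaming lost cleavage.

A particular compound might still lower Frey by displacing it, but that is a separate hypothesis requiring its own binding and abundance measurements. Don't forecast lower Frey from inhibition alone, and run the PAL comparison before ordering the panel.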